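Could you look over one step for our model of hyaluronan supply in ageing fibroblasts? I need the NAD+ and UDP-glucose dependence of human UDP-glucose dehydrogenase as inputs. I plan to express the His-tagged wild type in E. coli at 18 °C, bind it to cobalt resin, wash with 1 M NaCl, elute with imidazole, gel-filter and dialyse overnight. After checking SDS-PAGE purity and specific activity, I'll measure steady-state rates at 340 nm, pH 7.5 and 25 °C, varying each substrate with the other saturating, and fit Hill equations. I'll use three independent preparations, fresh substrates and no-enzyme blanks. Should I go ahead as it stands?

Your assay conditions are reasonable for this purpose. Working at 25 °C will require a temperature adjustment in the model, and each UDP-glucuronate yields two NADH, but both are bookkeeping. The enzyme can show a lag as the hexamer switches into its active form, which your use of steady-state rates covers, provided you read them before much product accumulates. Contaminating bacterial dehydrogenase should contribute very little after cobalt and gel filtration.

What deserves more thought is what the protein may bring with it. Human UGDH binds its feedback inhibitor, UDP-xylose, tightly, closing into an inactive hexamer. E. coli does not normally accumulate that sugar, but its ArnA enzyme converts UDP-glucuronate into the close relative UDP-4-keto-xylose. By overexpressing active UGDH, you supply the precursor throughout induction. Some of your enzyme could therefore be harvested with an inhibitor already inside.

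High salt, gel filtration and dialysis would remove a freely exchanging ligand, but may leave one buried in a closed site. Dilution into the cuvette helps only if release is fast. Partial occupancy could lower the rate, shift the half-saturation values and mimic negative cooperativity, which your Hill fits would pass into the model as properties of the human enzyme. A gel would not show it, and three preparations could agree in specific activity because they share the same contaminant.

I would go ahead with one addition. Split the first preparation on the resin and wash half with UDP-glucose and NAD+, allowing time for them to displace any bound sugar, then finish both halves identically so that substrates and products are removed. Compare their NAD+ curves, and examine the supernatant from a heat-denatured aliquot of each by LC-MS for UDP-sugars. If the halves agree and are clean, keep your original protocol. Otherwise, use the substrate wash for all three preparations, once it proves to clear the ligand. Carryover is a real risk rather than a certainty, but likely enough to justify those few days.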